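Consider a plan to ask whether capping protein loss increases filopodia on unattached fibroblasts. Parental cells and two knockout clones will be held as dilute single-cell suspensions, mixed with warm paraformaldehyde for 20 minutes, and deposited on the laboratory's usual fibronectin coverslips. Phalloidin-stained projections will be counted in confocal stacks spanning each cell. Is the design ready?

Projections on round cells could lie outside the focal plane, but whole-cell stacks capture them.

Reliance on one adhesive coating raises another question, because vigorous spreading can suppress protrusions, probably by tensing the membrane. Living knockout fibroblasts assemble stress fibers and large adhesions on fibronectin, hiding the numerous filopodia seen on glass or poly-L-lysine, so adhesiveness normally has to be varied.

For this to happen, a cell must be alive to engage the coating and spread. These cells are fixed before they touch it, and can neither build adhesions nor remodel their actin in response. The coverslip is merely a support. The plan can run with the usual coverslips alone, comparing each clone's count with that of the parental cells.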